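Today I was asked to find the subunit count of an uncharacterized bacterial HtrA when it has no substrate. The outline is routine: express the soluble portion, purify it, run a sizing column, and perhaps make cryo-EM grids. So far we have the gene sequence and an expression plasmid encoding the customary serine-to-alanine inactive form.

That plasmid alone can't answer this, since disabling the serine may itself raise the subunit count. Even with every ligand washed away, I'd still be measuring a mutant. Nobody knows how widespread the effect is, so I'll make the matching wild type and test its stability before worrying about self-cleavage. If it is intact on a gel and digests casein, its substrate-free size decides the assignment, with no presumption of a trimer. The inactive form runs alongside at equal concentration, and any assembly unique to it gets recorded as mutant-associated.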